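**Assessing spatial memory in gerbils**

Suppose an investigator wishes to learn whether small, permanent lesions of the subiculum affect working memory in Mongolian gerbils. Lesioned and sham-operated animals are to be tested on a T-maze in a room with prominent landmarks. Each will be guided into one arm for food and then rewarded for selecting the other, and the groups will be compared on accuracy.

Each correct choice ordinarily means changing both physical arm and room location. In rats, such scores miss a deficit from chemogenetic subicular inhibition that maze rotation exposes. Lesioned gerbils might or might not follow suit.

Pretrain both groups, then interleave stationary and rotated sessions at equal delays. Between runs on rotated trials, turn the empty cross maze unpredictably by 90° or 180°. Always start south, block north, and reward the room location opposite the sample. Retain rotation if it widens the deficit with shams well above chance, and choose stationary testing if that is equally revealing.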